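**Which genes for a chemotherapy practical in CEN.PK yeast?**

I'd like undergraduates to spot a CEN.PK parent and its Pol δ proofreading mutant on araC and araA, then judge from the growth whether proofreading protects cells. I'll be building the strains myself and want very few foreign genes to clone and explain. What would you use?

**Best answer:** Integrate human adenosine kinase and deoxycytidine kinase. In W303 on thiamine-free defined medium, they confer sensitivity to both drugs using yeast's own uptake, so I wouldn't start by copying the transporter from labelling strains.

For CEN.PK, spot threefold dilutions of both engineered strains and an unmodified control on that medium, with DMSO or about 10–400 μM of each drug, and follow them for five days. If nothing separates the pair, confirm kinase expression, then try hENT1 and retest. If a dose stunts only the mutant, pour the class plates at that dose.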